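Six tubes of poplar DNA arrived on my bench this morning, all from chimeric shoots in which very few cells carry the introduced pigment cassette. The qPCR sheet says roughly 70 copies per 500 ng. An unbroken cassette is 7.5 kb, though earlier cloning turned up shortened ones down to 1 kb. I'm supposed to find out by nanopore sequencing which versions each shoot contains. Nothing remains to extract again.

I can't afford to lose molecules in gel slices just because (short gain / long gain)^40 looks frightening. With guessed gains, that number is no measurement, and it is far too pessimistic for cycling broken up by cleanups.

What I need most is the right schedule: ten cycles, four times over. Each round gets fresh LongAmp mix, universal primers and ten-minute extensions at 65°C. Each ends with 1.0× beads and a 30 µl elution, of which 10 µl starts the next. That should give ligation quantities while keeping the 7.5 kb band.

Ahead of this, each 500 ng aliquot needs six outer-primer cycles, a cleanup, two nested cycles to add unique molecular identifiers and tails, and another cleanup. I'll aim for six aliquots per shoot. Afterward I'll group by identifier pair, reject chimeras, and collapse similar-length sequences above 99.5% identity.

Poplar is a leap from the human provirus work behind this recipe, so one shoot goes first, alongside a little limiting-dilution PCR. I'll reconsider size separation if dilution reveals long cassettes that the bulk reactions lack.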